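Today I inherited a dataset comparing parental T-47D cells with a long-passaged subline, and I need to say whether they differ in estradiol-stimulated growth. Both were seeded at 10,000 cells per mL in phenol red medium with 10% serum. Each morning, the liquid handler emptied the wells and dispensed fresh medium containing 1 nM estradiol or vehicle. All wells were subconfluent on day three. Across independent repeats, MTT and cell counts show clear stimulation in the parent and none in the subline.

Before accepting a flat result, I should ask whether the culture conditions could have hidden a response. That happens when breast cancer cells, especially dense ones, stay in the same medium for days and secreted factors accumulate. Here the cells were sparse, and the handler emptied and refilled the wells every morning. That multi-day buildup had no chance to occur. The parent also responded on the same schedule, so the hormone was active and the assay could detect its effect.

I will therefore analyze the data as they stand. For each repeat, I will subtract the blank and divide the treated signal by that line's own vehicle signal. I will compare the log ratios between lines, treating independent experiments as the replicates, and do the same for the counts. A confidence interval will show how large a response the subline could still have.

My report will say that the subline shows no detectable stimulation by 1 nM estradiol under conditions in which its parent responds. I see no reason to repeat the work with different feeding.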